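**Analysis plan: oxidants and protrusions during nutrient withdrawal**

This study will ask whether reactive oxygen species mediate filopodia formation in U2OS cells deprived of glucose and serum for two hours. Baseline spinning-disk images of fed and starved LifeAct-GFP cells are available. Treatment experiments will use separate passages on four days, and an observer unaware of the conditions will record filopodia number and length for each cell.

**Primary analysis.** We will compare starvation with and without 60 µg/mL catalase. Each day's mean counts will yield one fraction inhibited, defined as (starved − starved with catalase) / (starved − fed). Heat-inactivated enzyme will control for added protein. Length will be analyzed separately.

**Sufficiency.** Fed cells exposed to 0.2 mM H₂O₂ for two hours will be compared with untreated fed cells.

**Supporting analysis.** Propyl gallate at 20 µM will be compared with ethanol vehicle in fed, starved, and catalase-treated starved cultures. Inhibition by this antioxidant is unsuitable as a criterion because it enhances the starvation response, probably by acting as a superoxide dismutase mimic that supplies additional H₂O₂. The size of this enhancement is poorly established, so we will estimate it.

**Decision rules.** Extracellular H₂O₂ mediation will be considered supported if catalase reduces induction and peroxide reproduces it. A catalase-sensitive gallate enhancement will count as corroboration, without proving how the peroxide arises. Failure of either reagent to inhibit will not be reported as oxidant independence, since intracellular species could still act.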